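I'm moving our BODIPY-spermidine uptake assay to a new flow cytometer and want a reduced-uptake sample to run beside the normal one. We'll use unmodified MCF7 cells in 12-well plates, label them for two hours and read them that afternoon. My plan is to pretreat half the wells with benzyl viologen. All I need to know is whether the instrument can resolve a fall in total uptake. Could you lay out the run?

Go ahead with benzyl viologen. The setting in which it fails as a control is MCF10A cells overexpressing human ATP13A4, where it leaves labeled polyamine uptake without a detectable drop and MGBG is used in its place. Your cells are unmodified MCF7, and benzyl viologen lowers their native uptake. Changing to MGBG would add inhibition of polyamine synthesis for no benefit.

1. Seed the wells evenly so that the cells are still subconfluent on the day. Allow replicate wells for vehicle and inhibitor, plus wells of each treatment that will receive no probe.
2. Pretreat with 1 mM benzyl viologen for 90 minutes. Give the comparison wells the same volume of vehicle for the same time.
3. Add BODIPY-spermidine to 1 µM and incubate for 2 hours at 37 °C, protected from light. Stagger the additions if harvesting will be slow, because prolonged exposure to benzyl viologen harms these cells.
4. Wash away free probe, detach the cells and resuspend them in cold buffer. Add a viability dye that can be separated from the BODIPY channel, and read the tubes promptly.
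5. Set the detector so that both probe-free cells and labeled vehicle cells are on scale. Keep those settings throughout, gate on live single cells and record the dead fraction in each tube.
6. Subtract the matching probe-free median from each labeled median. Divide the corrected inhibitor value by the corrected vehicle value to get the fraction of uptake remaining.
7. Repeat with fresh cultures on other days, and compare the drop with the scatter among replicates.

Describe the result as a reduction in total uptake, since the drug does not tell you which transporter is responsible. If the treated samples read consistently lower and their viability matches vehicle, adopt this pair as your routine controls on the new cytometer.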